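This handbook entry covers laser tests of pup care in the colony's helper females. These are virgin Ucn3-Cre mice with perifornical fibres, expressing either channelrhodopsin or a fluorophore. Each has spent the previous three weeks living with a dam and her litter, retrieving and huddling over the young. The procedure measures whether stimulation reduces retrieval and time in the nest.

1. Confirm the housing record. Pup-naive virgins need stimulation at their first encounter, because an unstimulated one can establish parenting that resists it. These helpers are already experienced, so the usual order is appropriate.
2. Record laser-off baselines until performance is stable, which gives each female a reliable reference.
3. Counterbalance ON and OFF sessions to spread any drift, and illuminate controls identically to account for light and heat.
4. Test the group-by-light interaction to isolate the opsin's effect, and report it as applying to experienced females.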